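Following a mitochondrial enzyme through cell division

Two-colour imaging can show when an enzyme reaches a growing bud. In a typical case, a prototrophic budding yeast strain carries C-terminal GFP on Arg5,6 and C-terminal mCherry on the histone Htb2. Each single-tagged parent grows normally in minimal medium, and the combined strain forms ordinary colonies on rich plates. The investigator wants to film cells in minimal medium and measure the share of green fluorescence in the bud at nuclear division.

This strain can go forward with routine imaging controls. Healthy parents become an unreliable guide when two tags sit within one complex or enzyme assembly. For example, C-terminal tags on Arg2 and Arg5,6 can jointly make yeast require arginine, although processing should spare Arg2's binding partner. Here the second tag is on a histone. Htb2 resides in nuclear chromatin and the Arg5,6 products in the mitochondrial matrix, so there is no shared assembly for the tags to weaken. A dedicated series of nutrient rescue plates is unnecessary.

1. Grow the strain overnight in minimal medium at 30 °C, dilute it, and let it return to exponential growth.
2. Mount the cells on an agarose pad made with the same medium, and hold them at the growth temperature.
3. Use untagged cells to measure autofluorescence and the single-tagged parents to check bleed-through between channels.
4. Collect stacks through the whole cell every few minutes, using the lowest illumination that gives a usable signal. Check that filmed cells divide about as fast as cells in a rarely illuminated field.
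5. Identify the first frame in which the red chromatin has separated into two masses, and outline the mother and bud in that frame.
6. Subtract background and sum the green signal within each outline. Calculate the bud's share as bud signal / (bud signal + mother signal).
7. Repeat with independent cultures, and report the variation between cultures as well as between cells.

Summed intensity is the appropriate measure because mother and bud differ in size, and mitochondria fill only part of each. A single focal plane can miss much of the network. Since the Arg5,6 precursor is cleaved and its C-terminal tag stays with the reductase, the result should be described as the distribution of that enzyme between mother and bud.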